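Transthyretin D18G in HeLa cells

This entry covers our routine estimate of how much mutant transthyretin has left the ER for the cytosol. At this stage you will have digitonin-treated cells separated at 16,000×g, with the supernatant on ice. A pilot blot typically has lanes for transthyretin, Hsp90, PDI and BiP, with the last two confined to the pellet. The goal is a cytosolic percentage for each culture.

Scoring this supernatant as cytosol counts transthyretin inside transport vesicles, which PDI and BiP can miss. It gives only an upper bound on the free protein extracted.

1. Reserve an aliquot and spin the remainder at 100,000×g for 30 minutes at 4°C, because vesicles escape the slower spin.
2. Probe all fractions for ERGIC-53, whose absence from the final supernatant indicates vesicle removal.
3. Add trypsin to both supernatants, with and without Triton X-100, because membranes protect enclosed protein until dissolved.
4. Divide the final supernatant signal by itself plus both pellets, matching cell equivalents, so only soluble protein counts.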